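A ring of cloned DNA sometimes holds two unrelated fragments, separated by two copies of the carrier sequence. Software assembling short reads merges the identical copies, so the fragments seem to be one piece and strangers become neighbours. Reading across the whole ring exposes the mistake. Any method blind to a join can report two things as one.

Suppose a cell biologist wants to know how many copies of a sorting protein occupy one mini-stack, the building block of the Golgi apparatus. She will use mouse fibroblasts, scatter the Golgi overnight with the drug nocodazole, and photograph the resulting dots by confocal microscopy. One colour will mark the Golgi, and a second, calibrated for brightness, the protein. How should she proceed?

Her microscope may miss a join just as the software does. A dot, like the ring, could contain two units, leaving her with too few stacks and too much protein in each. Overall size can't settle the DNA case, but here it is a useful clue.

In human endothelial cells, nocodazole can leave about half the dots as pairs, raising the average by half. Results differ among laboratories, and for fibroblasts this is only a suspicion. She should use electron microscopy to look for pairs and measure one stack, which is about 0.6 μm long in endothelial cells. After correcting for blur, she can round each dot's length to a whole number of stacks, at least one, and divide the total protein in the dots by the total stacks.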